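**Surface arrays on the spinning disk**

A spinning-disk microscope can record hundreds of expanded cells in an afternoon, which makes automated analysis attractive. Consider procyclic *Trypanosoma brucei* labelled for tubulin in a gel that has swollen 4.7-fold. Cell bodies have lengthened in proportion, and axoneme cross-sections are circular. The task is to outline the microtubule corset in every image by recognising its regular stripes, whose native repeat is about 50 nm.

Structures sharing one gel need not share one expansion factor. This corset typically repeats at about 300 nm, apparently sixfold enlarged, while gel, cell length and axonemes indicate roughly 4.7. A filter tuned tightly to the calculated 235 nm therefore misses it.

Begin with Fourier spectra of about ten flat regions. Locate the dominant period across the stripes, searching 0.8–2 times the calculated value. Only then narrow the filter around the measured mean, leaving room for regional variation. Repeat for each structure and protocol, since 300 nm is not established beyond one preparation method.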